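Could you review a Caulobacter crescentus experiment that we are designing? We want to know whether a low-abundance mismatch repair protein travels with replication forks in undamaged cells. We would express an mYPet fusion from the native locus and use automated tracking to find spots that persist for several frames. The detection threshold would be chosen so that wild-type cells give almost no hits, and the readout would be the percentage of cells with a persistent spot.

The most valuable addition is a strain that makes mYPet without the repair protein. Tuning against wild type rejects autofluorescence, but says nothing about spots caused by expressing a fluorophore.

The concern comes from growing E. coli scored by eye. There, unfused Venus under the recG or rep promoter appears as immobile, fork-like foci in about 30% of cells, compared with fewer than 1% of untagged cells. The outcome depends on the lab, and it isn't established whether Caulobacter, mYPet or tracking software shares the problem or avoids it. Take the following as your starting design, which checks this on your system.

1. Derive the control from the fusion by deleting the repair protein's coding region. Leave the promoter and translation signals as they are.
2. Compare cellular fluorescence in the two strains. They should be close, or differences in spot detection could fake or obscure binding.
3. Prepare fusion cells that aren't replicating. Washed stationary-phase cells in salts work in E. coli, so try those first and verify that replication has stopped in your organism.
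4. Record wild type, the mYPet-only strain, the growing fusion and the non-replicating fusion with the same illumination and timing, in at least three independent experiments.
5. Fix the tracking parameters with sample identities hidden, and apply them to every movie. Keep persistent and short-lived spots as separate counts.
6. Run tagged replisome subunits of known stoichiometry through the same pipeline to find your sensitivity. Don't import a copy-number limit from E. coli.
7. Within each experiment, subtract the mYPet-only percentage from that of the growing fusion. Do the same with the non-replicating percentage.

Report fork association when both excesses are greater than the variation between experiments. If the fusion is no higher than mYPet alone, occasional visits could still be escaping you, so state that binding was not detected at your measured sensitivity.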